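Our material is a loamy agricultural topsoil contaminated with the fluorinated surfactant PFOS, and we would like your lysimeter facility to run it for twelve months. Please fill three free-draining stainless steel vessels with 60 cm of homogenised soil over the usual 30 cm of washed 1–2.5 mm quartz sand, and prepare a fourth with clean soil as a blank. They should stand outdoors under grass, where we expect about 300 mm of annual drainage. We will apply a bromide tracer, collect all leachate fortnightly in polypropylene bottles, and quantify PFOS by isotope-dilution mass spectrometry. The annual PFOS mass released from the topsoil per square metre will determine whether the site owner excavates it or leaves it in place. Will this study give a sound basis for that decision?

The decision rests on PFOS leaving the topsoil, whereas our bottles collect what leaves the sand. PFOS neither degrades nor appreciably evaporates, and losses to steel and polypropylene should be small, with isotope dilution correcting analytical recovery. Grass will take up a little, as it would on site. Homogenising disturbs soil channels, and loam over coarse sand stays wetter at its base, but with contamination throughout, draining water should still carry a broadly realistic concentration.

That water then crosses 30 cm of sand. Washed quartz binds little PFOS, but sand this coarse drains to thin films, and PFOS, being a surfactant, collects where water meets air. Grains about 1.7 mm across, occupying 60 percent of the volume, provide roughly 20 square centimetres of surface per cubic centimetre, which we can take as a rough guide to the film area. At low concentrations, the interfacial partition coefficient of PFOS is of the order of 0.02 to 0.05 cm, depending on water chemistry. Multiplying these by the layer's depth gives storage equivalent to 120 to 300 mm of leachate.

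We expect only 300 mm all year, so the sand could hold back a large share of the annual release, possibly most of it. Bromide would give no warning, because it ignores those interfaces. At perhaps five percent water content, it would cross the sand in about 15 mm of drainage and suggest that everything was working. The clean blank cannot reveal a loss either.

On leachate alone, the study risks understating release and wrongly favouring leaving the soil in place. We can be confident of the direction, although the size is uncertain severalfold. We should run the vessels as proposed, then recover the entire sand layer at twelve months, carefully separated from the soil, and extract representative samples with methanol. The figure the owner receives should be the PFOS in the leachate plus that in the sand, corrected for the blank and expressed per square metre.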